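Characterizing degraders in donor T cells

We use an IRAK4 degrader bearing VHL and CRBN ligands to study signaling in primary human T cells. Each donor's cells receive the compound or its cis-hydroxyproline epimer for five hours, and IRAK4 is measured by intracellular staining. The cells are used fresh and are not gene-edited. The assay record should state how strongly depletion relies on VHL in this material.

1. Do not score VHL reliance from the gap between the compounds. The epimer may build up more inside cells and compensate through CRBN, shrinking or reversing that gap.

2. Split each donor's cells, pretreat with vehicle or 20 µM VH298, and titrate the parent into both portions. This is the essential comparison. It stands in for wild-type versus VHL-knockout cells while keeping the degrader identical.

3. Include a VHL-only degrader. Unless VH298 blocks it, an unchanged parent response tells you nothing.

4. Sample several times, because VHL may speed depletion without altering its final depth. Keep IRAK4 as the readout, since inhibition alone can affect cell behavior.

5. Compare both compounds by CRBN NanoBRET in a live and lysed reporter line, before and after five hours. Equal lysed IC50 values with a smaller live/lysed ratio suggest greater epimer availability. This effect is little studied, and reporter cells may handle compounds differently from T cells.

6. Record the parent's loss of potency and rate under blockade. Enter "no detectable VHL benefit" only when both are unchanged.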